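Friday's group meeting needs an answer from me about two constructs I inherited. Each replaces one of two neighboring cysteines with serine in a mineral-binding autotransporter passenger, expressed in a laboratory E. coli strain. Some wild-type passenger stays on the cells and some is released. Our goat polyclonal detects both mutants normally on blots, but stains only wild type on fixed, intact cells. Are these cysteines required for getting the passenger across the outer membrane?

I should measure exposure in ways that do not require the serum to recognize folded protein. Losing a cysteine could change the conformation and conceal the few epitopes available on fixed cells. The denatured protein would still blot normally, so my data fit successful export as well as a blockage.

The priority is proteinase K on intact, unfixed cells. I'll start at 20 µg/mL with 10^9 cells/mL at 37°C and find a time that strips wild type while leaving a protease-sensitive periplasmic protein intact. After stopping the reaction, I'll blot treated and untreated samples with the goat serum. A disappearing mutant band indicates exposure.

From the same cultures, I'll filter, precipitate and blot the medium. Properly cleaved passenger without lysis would provide a second sign of export.

Meanwhile, I'll add triple FLAG near the passenger's C terminus, clear of the cysteines, in all three constructs. Once expression proves unchanged, I'll co-stain with anti-FLAG and serum, including untagged and export-defective controls. Cells positive only for FLAG would have surface passenger that the serum misses. Everything stays in one strain, since background can affect staining.

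I'll accept export on one positive test, preferably two. To claim a defect, I need expressed protein that survives shaving, is digested after permeabilization, and shows neither surface tag nor release. Contradictions remain unresolved.

If the mutants are exported, the folding explanation still needs checking, because it is an inference from thin evidence. I can compare limited proteolysis time courses with wild type on FLAG blots, looking for different fragments. I can also run shed passenger on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences surviving release would implicate the protein itself rather than masking by lipopolysaccharide.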